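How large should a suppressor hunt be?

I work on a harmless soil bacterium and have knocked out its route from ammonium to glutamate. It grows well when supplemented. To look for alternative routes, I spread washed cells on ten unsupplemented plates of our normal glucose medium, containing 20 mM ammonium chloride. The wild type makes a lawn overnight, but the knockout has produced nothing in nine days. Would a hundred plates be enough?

All ten plates contain 20 mM ammonium, a level chosen for cells that still have their efficient pathway. A replacement, perhaps a catabolic enzyme driven in reverse, may need several times that to support a colony. Your wild-type lawn cannot reveal this, and a hundred identical plates could fail for the same reason.

Spend the next batch on a concentration series. Try 20, 50, 100, 200 and 300 mM ammonium, dropping any level the wild type cannot tolerate. If your organism uses urea, run the series with and without 74 mM urea. Put roughly 10⁷ washed cells on each plate, keep them at least eight days, and collect late colonies as well as early ones.

These amounts are borrowed from one Bacillus subtilis bypass and are only starting points. Include an osmotically matched control to see whether any benefit is merely a salt effect. Once you have a candidate route, delete it and repeat the successful selection to check that colonies disappear. If everything stays blank, state the range tested with your negative result.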